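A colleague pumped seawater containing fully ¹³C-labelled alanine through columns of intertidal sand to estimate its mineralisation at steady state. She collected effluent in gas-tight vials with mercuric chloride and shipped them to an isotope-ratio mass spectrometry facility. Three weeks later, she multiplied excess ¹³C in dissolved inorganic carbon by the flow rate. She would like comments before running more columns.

Some of that label could have been respired in transit, because cells can survive mercury and consume alanine left in the effluent. At every collection, immediately freeze unpoisoned inlet and outlet water, then measure labelled alanine in both. With three labelled carbons, excess inorganic ¹³C at steady state cannot exceed 3 × (inlet − outlet labelled alanine). Reject and report vials above that ceiling by more than combined measurement error before calculating fluxes. Lower values are expected because cells retain carbon, so passing does not rule out a small storage error.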